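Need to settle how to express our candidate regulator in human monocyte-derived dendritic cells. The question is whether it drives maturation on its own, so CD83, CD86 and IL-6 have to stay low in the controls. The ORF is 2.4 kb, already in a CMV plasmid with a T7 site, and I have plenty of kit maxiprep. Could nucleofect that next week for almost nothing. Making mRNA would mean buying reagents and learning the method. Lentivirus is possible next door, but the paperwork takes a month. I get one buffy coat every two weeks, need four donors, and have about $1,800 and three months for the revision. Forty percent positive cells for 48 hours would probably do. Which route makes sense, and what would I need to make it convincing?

I'd use mRNA electroporation. Plasmid nucleofection kills many dendritic cells, and DNA sensing plus maxiprep endotoxin can raise the very markers you need low. Lentivirus costs you a month, transduces these cells poorly without Vpx and can also activate them. With mRNA, well over 40% positive is routine for reporters.

- Make the RNA from plasmid linearized after the ORF, with full N1-methylpseudouridine substitution, a Cap 1 structure and a poly(A) tail. Check your promoter before ordering, because CleanCap AG needs a modified start, whereas enzymatic capping works with standard T7.
- Treat with DNase, remove double-stranded RNA with cellulose, and confirm a single full-length band.
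- Electroporate day 5 or 6 immature cells, starting around 5 µg per million cells. Your nucleofector will do. Titrate with GFP, and check your own protein at 6, 24 and 48 hours, since it may disappear much sooner.
- Include untouched cells, mock electroporation, identically prepared GFP mRNA and ideally an inactive mutant, your strongest control. Give 100 ng/ml LPS to both untouched and GFP-transfected cells to show that they can mature.
- Measure viability, CD83, CD86 and secreted IL-6 at 24 and 48 hours, plus CXCL10 to catch RNA sensing. Analyze results paired by donor.

Allow three weeks for reagents and RNA, one buffy coat for optimization and four for the experiment. That just fits, so freeze spare monocytes from every donor, starting now. Use the first preparation to check that your medium and pulse alone leave the cells immature.

Small reagent kits should roughly fit your budget if you already have antibodies and cytokines. Get a quote for custom mRNA and a matched control too, since buying them would save learning the method.

If control RNA activates the cells, repurify it and lower the dose. If the pulse does, try an mRNA lipid reagent. I'd file the lentivirus paperwork now as a fallback, in case the protein proves too short-lived.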